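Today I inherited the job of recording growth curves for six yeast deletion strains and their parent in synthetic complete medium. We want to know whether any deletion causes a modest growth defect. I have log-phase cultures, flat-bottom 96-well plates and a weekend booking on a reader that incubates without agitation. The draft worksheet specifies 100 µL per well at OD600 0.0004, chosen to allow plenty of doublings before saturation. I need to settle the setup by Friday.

A modest defect will show only if replicates agree closely. The worksheet supplies hundreds of cells per well, which sounds adequate by counting statistics. But those cells will settle far apart, and each will build its own little colony. My readings would then depend on how many colonies fall under the beam, and that scatter could bury a real difference.

The main change, then, is to seed enough cells to grow into an unbroken layer. I will aim for OD600 0.01, based on the cuvette spectrophotometer. I will also double the volume to 200 µL, since cells tend to pile up at the center and rim of shallow cultures. Reads will be every 30 minutes, still without agitation.

Those settings are not established for every instrument, so tomorrow I will run the parent at 0.0025, 0.005, 0.01 and 0.02, with four wells apiece. A day later I will examine the floors. Friday's plate gets the lowest density whose curves coincide and whose wells are evenly carpeted, and I will check the mutants' wells for patchiness too.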